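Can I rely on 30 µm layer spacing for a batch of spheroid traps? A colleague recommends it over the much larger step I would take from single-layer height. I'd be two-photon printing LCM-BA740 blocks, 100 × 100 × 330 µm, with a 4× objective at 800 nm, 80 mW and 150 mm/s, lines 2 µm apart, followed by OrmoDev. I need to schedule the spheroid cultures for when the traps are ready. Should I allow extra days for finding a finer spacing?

Yes, you can rely on it, and you don't need those extra days. With that resin, objective and developer, at 80 mW and 50–200 mm/s, a spacing of 30 µm or less keeps blocks a few hundred micrometres tall intact. Your settings are a working recipe, and no further tightening is needed.

The larger step is what would wreck your schedule. One developed layer suggests far more room than a stack tolerates, about five times as much at 80 mW and 50 mm/s. Space the layers too widely and you get squat blocks, distorted blocks or bare glass. You can't compensate by raising the power or by slowing down within that speed range.

Avoid adding power or extra layers for insurance, too. Both higher power and closer spacing make the blocks taller, so your traps could exceed the drawing.

Slice at 30 µm, which gives 11 layers, and allow for writing, development and a routine side-view measurement of the finished height. Time your cultures to be ready at the end of that run.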